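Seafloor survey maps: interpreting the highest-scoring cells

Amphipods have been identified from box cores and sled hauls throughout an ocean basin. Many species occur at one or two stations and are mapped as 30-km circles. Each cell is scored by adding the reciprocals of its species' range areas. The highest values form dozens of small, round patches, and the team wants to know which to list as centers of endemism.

**Likely cause:** Circles understate poorly sampled ranges, giving stations enormous scores. A minimum area near the circle size helps little.

**Fix:** Rescore all species with **1/(A + c)**, where A is range area. Set c initially to **60,000 km²**, about twenty circles, so damping reaches plausible true ranges. Compare 0, 5,000, 15,000, 30,000 and 120,000 km² too, since the starting value is unvalidated. Use the lowest at which station patches mostly disappear and well-surveyed small centers survive. If those centers vanish, reduce c. Flag listings that depend on the setting.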